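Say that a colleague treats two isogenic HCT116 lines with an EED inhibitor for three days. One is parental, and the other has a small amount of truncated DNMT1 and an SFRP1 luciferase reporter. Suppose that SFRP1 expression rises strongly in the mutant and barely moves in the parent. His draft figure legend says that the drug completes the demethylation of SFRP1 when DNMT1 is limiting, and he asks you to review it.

The legend claims something he has not measured. In this mutant, EED inhibitors, like EZH2 and class I HDAC inhibitors, can raise the reporter about tenfold or more with no loss of promoter methylation. Parental cells respond much less, so his pattern is expected even without demethylation. He should bisulfite-sequence the SFRP1 promoter from drug-treated and vehicle-treated cultures of both lines. Unless the drug lowers methylation relative to the same line's vehicle, the legend should say only that EED inhibition induces SFRP1 more strongly in the hypomorph.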